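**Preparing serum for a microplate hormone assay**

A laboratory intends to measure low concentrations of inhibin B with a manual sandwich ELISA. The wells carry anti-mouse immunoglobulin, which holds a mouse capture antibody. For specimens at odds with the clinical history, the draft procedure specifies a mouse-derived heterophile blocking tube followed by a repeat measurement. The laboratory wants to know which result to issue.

A blocker is an active reagent and needs its own validation. Scantibodies tubes, for example, cause false LH increases on the Beckman DxI 800 in a substantial minority of children's sera with questionable results. Some reach tenfold to fortyfold, with almost no corresponding change on the Roche Cobas e601. In my view, the likeliest culprit is contact between the blocker's mouse antibodies and the anti-mouse particles, and I would be wary of similarly coated wells.

Select 12 to 15 low-concentration leftover sera, including clinically unremarkable specimens, since one control can easily miss an uneven effect. Incubate portions for one hour in blocking and plain tubes, and assay them side by side. A reproducible doubling unique to the blocked portion, in any serum, means blocked values cannot serve as corrections.

For patient specimens, assay treated and untreated portions by both the ELISA and a method of different design, comparing each specimen after allowing for normal bias. This laboratory should make the second method its first resort and withhold any unconfirmed rise, even after a clean validation.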